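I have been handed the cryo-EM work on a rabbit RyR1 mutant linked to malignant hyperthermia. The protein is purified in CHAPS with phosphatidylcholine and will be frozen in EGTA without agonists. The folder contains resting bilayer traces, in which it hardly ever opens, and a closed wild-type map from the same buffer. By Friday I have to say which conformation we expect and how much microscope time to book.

My first instinct is to write "closed", but those traces cannot support that. CHAPS with lipid can itself favor opening. Wild type may withstand the push while a mutant with weakened closed-state contacts gives way, so our closed map doesn't show that the buffer is neutral.

What I need most is a recording of both proteins under mild stimulation, with 2 mM ATP at 40 nM free calcium. If the mutant opens much more, I will plan for a possible open majority.

Then I will run pilots of both with identical detergent, buffer, grid support and processing, assigning states from the inner helices and gate radius. The booking is N/(p × f) micrographs, for N required particles, p usable particles per micrograph and a fraction f in the rarest state I want. I should add a margin and warn everyone that a usable closed class may never appear.

The evidence is narrow, and not every disease mutant opens, so I will check that grids and stimulated recordings rank our proteins alike. I won't call the fractions physiological open probabilities.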